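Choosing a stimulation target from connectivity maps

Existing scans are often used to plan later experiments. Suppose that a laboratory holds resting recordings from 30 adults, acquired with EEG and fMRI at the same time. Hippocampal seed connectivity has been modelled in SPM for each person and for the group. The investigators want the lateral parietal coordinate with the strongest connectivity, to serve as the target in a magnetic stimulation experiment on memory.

A peak search can only find voxels that were analysed. EEG equipment may darken cortex below SPM's default inclusion limit, 80% of global mean intensity, and exclusion in a single person removes that location from the group. The best target could thus be missing, leaving a neighbouring site or the opposite hemisphere to win.

Before ranking coordinates, superimpose all individual and group masks on the anatomy and quantify parietal coverage. Examine the mean functional images for darkening beneath the cables.

To recover excluded tissue that retains signal, compute each person's normalised, smoothed mean, M, and the sample average, G. Scale their smoothed volumes voxelwise by G / M, except where M approaches zero, and re-estimate connectivity at both levels. Shared darkening persists, and may require a reduced intensity threshold plus an explicit brain mask.

Choose the target only after confirming coverage. Because this correction rests on slender evidence and amplifies noise equally with signal, check whether connectivity varies with 1 − M / G, and compare temporal signal-to-noise across candidate sites. State which areas could not be assessed.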